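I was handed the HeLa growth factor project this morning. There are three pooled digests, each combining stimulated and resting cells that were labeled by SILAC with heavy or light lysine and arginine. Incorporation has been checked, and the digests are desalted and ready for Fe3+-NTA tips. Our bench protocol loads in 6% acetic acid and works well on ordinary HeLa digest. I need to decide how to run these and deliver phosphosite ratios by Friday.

Does this label affect binding? I would worry if the pools carried TMT, because phosphopeptides with that chemical tag can run through Fe3+-NTA in 6% acetic acid. Then I would load in 0.5%, around pH 3, and measure recovery on tagged material.

But SILAC only substitutes isotopes within the amino acids. Nothing has been attached, so these peptides should bind just as our ordinary digest does. I will keep the 6% buffer and our normal input, enrich all three pools today, and calculate heavy-to-light ratios as usual.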